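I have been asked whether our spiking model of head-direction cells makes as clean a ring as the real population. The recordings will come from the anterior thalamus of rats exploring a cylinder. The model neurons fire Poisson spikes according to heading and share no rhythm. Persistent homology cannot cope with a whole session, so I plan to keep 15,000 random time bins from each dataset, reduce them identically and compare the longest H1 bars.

Identical treatment may still favour one side. In open-field grid cells, random bins give a much weaker torus than the most active population vectors do, while non-oscillating Poisson cells look better with random bins. If that happens because strong recorded activity marks orderly oscillation peaks, head-direction cells might behave similarly. I should check before trusting my ring comparison.

From the recording and a matched simulation, I will take the 15,000 bins with the highest summed activity, plus a few random sets of that size. All get the same processing and an H1 score against an ideal ring. Does the ranking or the ring verdict shift by more than the draws vary?

I also want a model with every rate multiplied by one shared, rectified oscillation, scaled to preserve mean rate. For grid cells, that reproduces the recordings' response to selection.

If the conclusion holds, I will keep one rule and note the check. Otherwise I will start by trying both on everything, with about 20 draws and simulation runs, and report both.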